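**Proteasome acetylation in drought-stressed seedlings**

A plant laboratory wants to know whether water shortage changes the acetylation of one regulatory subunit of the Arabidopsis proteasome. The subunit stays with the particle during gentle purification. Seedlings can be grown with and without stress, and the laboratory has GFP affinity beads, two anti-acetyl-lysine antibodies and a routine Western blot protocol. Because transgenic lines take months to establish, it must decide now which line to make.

The usual choice is to fuse GFP to the subunit of interest, but a terminal tag can suppress the acetylation being measured. The plants may look healthy and assemble proteasomes while giving a falsely blank blot.

Leave that subunit untagged, and put GFP on a tightly bound neighbor. Choose one that recovers the target well and whose fusion migrates elsewhere. Purify intact particles from watered and stressed seedlings, then divide each eluate between a silver stain and two blots, since the antibodies recognize different sites. Confirm by mass spectrometry that the gel separates the target from the other subunits. For each condition, divide the acetyl signal in the native target's band by the amount of target recovered. A blank bait band is inconclusive.

The evidence for suppression is narrow and unquantified. It concerns the yeast septin Shs1, where C-terminal GFP, and apparently even a small epitope, greatly weakens the signal. Many proteins may tolerate tags, so test any target fusion you need later against the untagged protein's normalized signal.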